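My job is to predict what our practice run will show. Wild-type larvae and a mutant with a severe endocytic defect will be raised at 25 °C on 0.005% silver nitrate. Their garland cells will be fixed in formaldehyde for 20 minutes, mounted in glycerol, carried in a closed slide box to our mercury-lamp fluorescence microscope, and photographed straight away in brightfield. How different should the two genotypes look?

On biology alone, I would predict full cells against empty ones. But that assumes that whatever accumulates is already in a visible state. Where a deposit gains its strong colour from irradiation, a sample that has had none can be well loaded and still resemble a blank.

These slides will have had essentially no UV, and silver inclusions in that condition can be just yellowish against a bright field. The mutant should look nearly empty, but the wild type may not look much fuller. I therefore expect the plan to risk understating the difference, by an amount I cannot predict.

Brief UV makes the inclusions brown for good, probably because it converts silver compounds to the metal, so I will add it as a development step. After focusing in brightfield, I will give each cluster 10 timed seconds of mercury light through the DAPI cube, then switch back and photograph it. Mutant clusters get exactly the same exposure, however bare they look, and the objective and lamp settings stay constant. A spare control will tell me whether darkening is complete by then on our lamp.

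With that done, I expect distinct brown granules in the wild type, possibly almost none in the mutant, and none in equally exposed larvae raised without silver.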